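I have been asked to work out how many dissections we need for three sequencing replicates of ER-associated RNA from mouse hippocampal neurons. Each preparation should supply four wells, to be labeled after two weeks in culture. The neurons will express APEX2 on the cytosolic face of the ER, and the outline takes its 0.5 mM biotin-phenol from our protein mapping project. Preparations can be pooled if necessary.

The number depends on recovery per well, and that rests on a concentration somebody picked for a different analyte. Molecules differ in how readily they take a label, so a borrowed dose can waste much of a sample. Any budget built on it then makes up for the chemistry with extra material.

Here the dose was set for protein, I want RNA, and the extra material is animals. I could end up pooling litters in the belief that neurons simply give little RNA.

Could I just add more of the same probe? In HEK293T cells, 5 mM biotin-phenol increases yield but also collects substantially more RNA from the wrong places. Biotin-aniline at 5 mM increases yield and stays specific, possibly because its radicals are quenched sooner. Alone, it barely affects those cells' viability. For neurons I can only suspect the same.

So the first preparation goes to a pilot of 0.5 against 5 mM biotin-aniline. I'll load for 30 minutes at 37°C, inspect the cells, give 1 mM peroxide for 10 seconds, then quench and extract at once. By RT-qPCR I'll measure recovery of a secretory mRNA and divide it by that of a nuclear transcript. If yield climbs and the ratio holds, I'll adopt 5 mM and calculate the dissections from that yield, allowing for an identically labeled cytosolic APEX2 reference.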